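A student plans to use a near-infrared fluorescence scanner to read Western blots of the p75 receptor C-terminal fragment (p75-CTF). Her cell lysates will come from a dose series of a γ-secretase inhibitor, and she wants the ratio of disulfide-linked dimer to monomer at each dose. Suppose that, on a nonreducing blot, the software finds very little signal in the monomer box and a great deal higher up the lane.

**1. What would be wrong with quickly reporting that nearly all the fragment is dimeric?**

That report would equate a faint band with scarce monomer in cells. Without reductant, p75-CTF in lysates can smear heavily and show little monomer. The scanner measures whatever the gel delivers, so its wide linear range cannot rescue the ratio.

**2. What should she do if the full lane shows a smear?**

She should start with 1% β-mercaptoethanol, which appears to resolve the smear while preserving Cys257-linked dimer. To check it, she brings equal portions of one dimer-containing lysate to 0% and 1% final and heats them alike. She loads them far apart on the same gel, since reductant diffuses. The condition is usable if smearing falls and the band near 50 kDa keeps its intensity.

**3. How should she then compare doses?**

The fraction of dimer surviving is uncertain, so the ratios are relative. She should prepare the entire series identically in the checked buffer and give the final reductant concentration with her dose-response plot.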